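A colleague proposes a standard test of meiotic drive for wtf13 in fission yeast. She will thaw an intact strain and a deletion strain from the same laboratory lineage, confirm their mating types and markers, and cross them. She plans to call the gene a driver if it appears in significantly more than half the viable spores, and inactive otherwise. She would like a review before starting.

She should first sequence the closest antidote-only paralogs, in full, from the two strains she will mate, using unique flanking primers. Matching markers and ancestry do not guarantee matching wtf genes. Some supposedly isogenic S. pombe stocks harbor wtf18-2, a spontaneous allele that protects spores against wtf13. If both her parents have it, a gene that normally reaches nearly nine tenths of survivors will reach about half, and her rule will misclassify it. She should replace the verdict "inactive" with "drive not detected," delete wtf18-2 from any carrier, and then run the cross.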